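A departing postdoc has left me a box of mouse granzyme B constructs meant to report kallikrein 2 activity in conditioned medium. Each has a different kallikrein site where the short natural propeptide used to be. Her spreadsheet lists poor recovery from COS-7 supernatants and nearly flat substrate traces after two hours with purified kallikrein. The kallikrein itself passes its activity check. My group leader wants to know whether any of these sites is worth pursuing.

What would a flat trace look like if the site were fine and the scaffold were at fault? It would look just like these. The poor recovery points the same way. Normalizing to protein mass won't settle it, because I don't know what fraction of that mass can be activated.

The most useful change is to borrow the acidic enterokinase propeptide from trypsinogen. Granzyme B does not naturally carry it, yet placing it upstream of an engineered site can raise expression and turn an apparently dead construct into a working one. It might help folding or expose the site, though neither is established.

My new plasmids will encode the signal peptide, then that acidic segment, then the kallikrein site, then mature granzyme B. Cutting must leave precisely the natural first residue at the front. I'll tag the C-terminus and use the same tag placement in controls lacking the segment.

Each pair gets expressed and assayed together, with yield and per-milligram activity entered as distinct results. No site gets discarded before that. I am extrapolating from only two enzymes, one other site, and one host, so I need those controls.

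Her two-hour endpoint also worries me, since granzyme B activation can take most of a day. I'll track treated and untreated aliquots until the treated signal stops climbing. The activated enzyme is generally durable, so self-digestion is low on my list.

At the chosen time I'll measure saturation curves, compare Km values, and take activated Vmax over untreated Vmax as the usable window. Promising constructs will go for immunoblotting to show the segment is released, then N-terminal sequencing to pinpoint cleavage.

My last check is specificity against other proteases in the medium. Enterokinase must be absent, because an upstream cut can still produce activity. I'll also spike kallikrein into any serum-containing medium to see whether inhibitors suppress the response.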